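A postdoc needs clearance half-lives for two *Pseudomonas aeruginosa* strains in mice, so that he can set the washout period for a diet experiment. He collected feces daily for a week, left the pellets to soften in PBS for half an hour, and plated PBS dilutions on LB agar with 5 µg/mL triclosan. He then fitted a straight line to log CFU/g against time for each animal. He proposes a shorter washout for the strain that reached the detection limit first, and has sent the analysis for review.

The washout should not be set from these fits, because the counts beneath them may omit living bacteria. A soak of this length in PBS can sharply reduce colony formation by *P. aeruginosa* on LB-triclosan without killing it. Depending on the strain, fecal counts may be unaffected or more than ten times too low. An affected strain would reach the detection limit while the mice were still shedding it.

A constant fractional loss would leave the slope intact, but this loss appears to change with plating density. It could therefore distort the half-life too, and a single adjustment cannot rescue the curves.

I recommend a new series of counts.

1. Plate the PBS homogenates on triclosan-free Vogel–Bonner minimal (VBM) agar, which selects metabolically and supports PBS-exposed cells. The alternative is to retain triclosan and use LB broth from the soak through the final dilution, kept cool and handled quickly. That option remains to be validated for fecal material.
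2. Test the choice beforehand, since the supporting evidence in mice is slight. For each strain, hold three independent cultures in LB and in PBS under the actual soak conditions. Plate on both plain LB and selective agar, and look for a selective/plain ratio near one.
3. Include pellets from mice that received no bacteria, because background colonies would flatten the tail of the curve.
4. Homogenize each weighed pellet in 1 mL, make serial steps of 20 µL into 180 µL, and plate several, including undiluted material on late days. Counts should drop about tenfold per step, and any series that collapses should be redone on VBM.
5. Obtain CFU/g from colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).
6. Refit log10 CFU/g against days, treating blank plates as below detection. If the decline is linear, the half-life in days is 0.301 divided by the magnitude of the slope.

He can then choose the washout from the new curves.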